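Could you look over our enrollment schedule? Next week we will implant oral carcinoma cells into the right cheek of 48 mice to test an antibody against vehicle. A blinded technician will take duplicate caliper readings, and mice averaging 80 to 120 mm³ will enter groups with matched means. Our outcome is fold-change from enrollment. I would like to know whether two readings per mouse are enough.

Change how you obtain the baseline, because more readings will repeat the same bias. A small cheek tumor lies within muscle, and the calipers span both. A mouse reading 100 mm³ may have almost no tumor, so matched means can hide unequal groups and inflated baselines will compress fold-change.

1. Scan every mouse before allocation, using cone-beam CT without contrast at 0.2 mm voxels.
2. Automatically register each head to its mirror image, subtract the healthy side, and sum the excess tissue volume.
3. Inspect the overlays and rescan some repositioned mice to estimate error.
4. Measure tumor-free cheeks blind with both methods. The evidence for this approach is narrow, and this shows your own detection floors.
5. Enroll above the CT floor and randomize within blocks of imaged volume. Reconsider the starting size, since 100 mm³ may arrive considerably later on CT.
6. Calculate fold-change only between scans, with baselines well above rescan error.

If you cannot get scanner time, randomize on a fixed day after implantation, drop fold-change, and compare later absolute volumes.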